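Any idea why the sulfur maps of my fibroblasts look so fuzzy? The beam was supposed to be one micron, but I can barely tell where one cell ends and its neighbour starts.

Most likely you're short of sulfur counts. Fibroblast edges are often well under a micron thick, so they fade into the background even with a sharp beam, and touching cells have little contrast between them.

Look at another channel from the same scan, ideally at a speck of debris. If that is sharp, the focus is fine.

1. Weak signal gives grainy edges that improve with 2 by 2 binning. Try four times the dwell to double the signal-to-noise ratio. Scans near 5 keV may shrink even dried cells, though not on every setup, so test longer dwells there on a spare cell, photographing it before and after. Use helium or vacuum and face the cells towards the detector, because sulfur's 2.3 keV fluorescence is easily absorbed by air, ice and the support.
2. Coarse steps blur every channel, especially with display interpolation. Turn that off and scan at 0.5 µm.
3. Defocus or vibration also blurs everything. Scan a sharp edge in the sample plane, and refocus after each mounting.
4. Residual medium leaves sulfur between cells. If the gaps are brighter than a clean support, briefly rinse the next batch in ammonium acetate before drying.

For your existing data, fit the spectra and try summing sulfur, phosphorus and potassium. Confluent fibroblasts may never separate clearly, so seed more sparsely or take outlines from a membrane stain imaged beforehand.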